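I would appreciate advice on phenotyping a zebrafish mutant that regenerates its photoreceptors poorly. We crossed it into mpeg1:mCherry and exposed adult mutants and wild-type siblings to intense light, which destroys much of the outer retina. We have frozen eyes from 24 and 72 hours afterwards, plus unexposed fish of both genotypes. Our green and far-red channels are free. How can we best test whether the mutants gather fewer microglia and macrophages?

Use a free channel for L-plastin, and compare genotypes on that count without requiring mCherry. After acute retinal destruction, the reporter can miss many apparent macrophages despite marking essentially every leukocyte in healthy eyes. A mutant with fewer red cells could thus have just as many macrophages, with fewer expressing the transgene. Your unexposed fish cannot settle that question.

1. Prepare 5 µm cryosections from matching retinal regions, keeping adjacent sections for step 6.
2. Give them 30 minutes in 20% goat serum and an overnight incubation with titrated rabbit anti-zebrafish L-plastin. Follow with far-red secondary for an hour and DAPI.
3. Take three or four non-adjacent sections from each animal. Include the outer layers as well as the inner retina, since that is where your damage lies. Count each intact nucleus with L-plastin-positive cytoplasm around it, leaving out ingested pyknotic nuclei.
4. Convert to cells per 100 µm using 100 × count / length in µm along the base of the outer nuclear layer. Average within each fish before comparing genotypes. Counts per area would be affected by differences in thinning.
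5. Go back and score mCherry, watching for red autofluorescence from photoreceptors. Calculate 1 − (double-positive cells / L-plastin-positive cells) for each genotype and time.
6. Run Mpx and H&E for all groups, as L-plastin is a general leukocyte marker. Neutrophils are Mpx-positive with banded or segmented nuclei. Macrophages look irregular and contain vacuoles and debris, whereas ramified microglia show up poorly in H&E.

You can describe the result as approximate microglia plus macrophages if neutrophils are scarce and macrophage morphology prevails. Failing that, subtract neutrophil density or present total leukocytes. Neither stain proves lineage, and reporter status will not separate residents from recruits.

The reporter problem is known from limited work on a different lesion. If your light damage draws in few cells, mCherry may prove adequate, and step 5 will tell you.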